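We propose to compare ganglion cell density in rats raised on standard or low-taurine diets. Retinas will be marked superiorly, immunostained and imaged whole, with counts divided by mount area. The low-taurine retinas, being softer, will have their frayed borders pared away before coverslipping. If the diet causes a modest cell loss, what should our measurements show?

Review: One group gets an extra cleanup, and cleanup distorts a result whenever what it removes differs from what it leaves. Filtering wound fluid in urea alone, for instance, yields a deceptively sparse peptide profile, probably because bound peptides never pass through.

Your paring removes the least populated retina. Losing 13% of the area at a third of the mean density raises the reading by 10%, so you may see no deficit, or even a gain, and wrongly clear the diet.

Whole-mount density rises and total counts fall as periphery is removed. Please instead close the relief cuts digitally, superimpose all mounts at the optic disc in the same orientation, and compare each rat's density within the area that none has lost.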